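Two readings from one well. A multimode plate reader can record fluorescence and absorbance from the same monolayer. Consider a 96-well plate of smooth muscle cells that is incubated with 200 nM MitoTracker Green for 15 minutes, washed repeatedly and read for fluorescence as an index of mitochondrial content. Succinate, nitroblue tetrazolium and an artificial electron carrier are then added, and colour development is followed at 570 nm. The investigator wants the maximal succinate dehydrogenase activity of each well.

Preparing for the first reading can compromise the second. Even brief exposure to MitoTracker Green can reduce maximal succinate dehydrogenase activity, and because the change lies in the cells, a plate reader inherits it just as a microscope does. Washing does not guarantee recovery, nor does bypassing the respiratory chain with a carrier. Binding to mitochondrial thiols is one possible explanation, but it is unproven. Closely agreeing wells may therefore all read low.

To obtain native capacity, seed sister wells at equal density and give half of them dye and half vehicle alone. Wash and assay them identically, fit the linear slopes, and subtract succinate-free blanks. Report the unstained rate. The fractional loss is 1 − (stained rate/unstained rate). It must be determined locally, because the evidence covers only one dose and cell type.

When both readings must come from one well, express GFP targeted to the mitochondrial matrix, and verify that activity matches that of unlabelled wells. Total GFP brightness depends on expression, so measure mitochondrial volume density from confocal stacks. GFP yields larger volume densities than MitoTracker Red, and values from different labels should not be pooled.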